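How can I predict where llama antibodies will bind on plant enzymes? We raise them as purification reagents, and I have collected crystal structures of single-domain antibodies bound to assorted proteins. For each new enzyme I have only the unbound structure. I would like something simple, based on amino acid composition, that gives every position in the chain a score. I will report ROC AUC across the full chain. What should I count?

Best answer: Your AUC covers the full chain, so core residues are among your negatives. They belong in your reference counts too.

Label residues within 4 Å of the antibody as epitope and everything else as background. With pseudocounts and redundant sequences down-weighted, calculate L(a) = log[p_epitope(a)/p_background(a)] for each amino acid a. Score each position by summing L over all residues within Cα distance k, weighted by 1 − 0.8d/k at distance d. Start near 22 Å and tune within training folds split by homology.

A surface-only background looks fairer, but it removes the difference between surface and core composition, which supplies much of the sum's power. Adding exposure afterwards does not fully recover it. You can still blend an exposure measure into the unfiltered sum, but expect only about 0.01 more AUC.

I cannot promise identical behaviour for llama antibodies, so compare both backgrounds on the same folds and filter only if that wins. Your table will partly describe surfaces in general, so avoid presenting it as pure antibody preference.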